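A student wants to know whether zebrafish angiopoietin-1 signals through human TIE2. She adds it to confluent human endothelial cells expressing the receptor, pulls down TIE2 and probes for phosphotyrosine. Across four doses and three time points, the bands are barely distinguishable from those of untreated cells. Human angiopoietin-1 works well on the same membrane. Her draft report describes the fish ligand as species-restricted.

**1. Do her data establish species restriction?**

No. A weak ligand may switch on TIE2 only in spots where cells meet, while a pull-down samples the entire cell. When a fraction f of baseline signal increases k-fold, the overall change is 1 + f(k − 1). Tripling a tenth of the signal would give just 1.2-fold. Her strong control does not show that she could detect this.

**2. What should she measure instead?**

She needs phosphorylation per receptor inside junctions. She should stimulate confluent coverslips for an hour, including vehicle, human angiopoietin-1 and angiopoietin-2 controls, then label total and Tyr992-phosphorylated TIE2. Using images taken at identical, unsaturated settings, she outlines several hundred randomly chosen contacts per condition without seeing the phospho signal. After background subtraction, she divides phospho by total intensity, which separates activation from recruitment.

**3. How does she decide?**

A reproducible rise over vehicle in at least three independent experiments indicates weak, junction-localized agonism. TIE2 knockdown checks staining specificity. She can write "inactive under these conditions" only if imaging is also negative and the controls behave.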